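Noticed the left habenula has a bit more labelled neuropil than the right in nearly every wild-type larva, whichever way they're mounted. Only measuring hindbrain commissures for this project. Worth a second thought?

No, that's normal. The larval zebrafish habenulae are asymmetric, and the left typically has more dense neuropil than the right, clearly so by about four days. Because the difference follows the fish's left side however you mount it, you're seeing real anatomy rather than uneven illumination or signal loss with depth.

The occasional exception is expected too, since a small percentage of wild-type larvae have the asymmetry reversed. There's no reason to exclude those fish or change your staining, so carry on with the hindbrain commissures. Just avoid using the habenulae as a reference if you normalise intensity.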